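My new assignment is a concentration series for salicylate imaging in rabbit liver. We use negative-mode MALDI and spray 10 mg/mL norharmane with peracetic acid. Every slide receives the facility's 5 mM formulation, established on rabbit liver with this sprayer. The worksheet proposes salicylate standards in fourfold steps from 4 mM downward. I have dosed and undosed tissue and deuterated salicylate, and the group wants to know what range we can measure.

Are fourfold steps too wide here? They would be if I were choosing the peracetic acid level. That additive changes how norharmane crystallizes, and its benefit near 5 mM turns into a loss by 10 mM, so a coarse series can step over it. But every slide here gets the same formulation, already established for this tissue and sprayer. I am varying only the analyte, whose response should climb steadily until it starts to saturate. There is no narrow additive optimum to find, and the worksheet's spacing is right for finding a range.

I'll go ahead as follows.

1. I'll prepare salicylate at 4, 1, 0.25, 0.0625 and about 0.0156 mM, together with a solvent blank.
2. I'll dry equal volumes on undosed liver in triplicate, recording each spot's area so that I can express the amount per unit area.
3. I'll add one fixed concentration of deuterated salicylate to the usual matrix and coat standards and dosed sections together, leaving the spray program unchanged.
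4. I'll acquire everything with the same settings and divide the intensity at m/z 137.02 by that of the labeled ion. The ratio suits this job because I want shared variation in ionization to cancel.
5. I'll fit the ratio against the amount per area, examine the residuals and use weighting if scatter grows with the amount. The working range will include only levels that meet the facility's accuracy and precision limits.
6. I'll confirm the 93.03 fragment in dosed liver, check that the blank is clean and make the routine check for analyte spreading.

If the dosed sections fall outside the standards, I'll extend the series where the response allows. Another organ would need its own curve, but this liver job gives me no reason to reopen the matrix recipe.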